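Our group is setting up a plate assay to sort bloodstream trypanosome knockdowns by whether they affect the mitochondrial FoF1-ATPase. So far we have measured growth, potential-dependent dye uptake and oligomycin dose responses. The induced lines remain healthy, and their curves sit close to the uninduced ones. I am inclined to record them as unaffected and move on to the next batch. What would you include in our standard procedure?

Healthy cells and nearly overlapping curves can come from either an intact enzyme or a badly depleted one. A small fraction of the normal ATPase sustains the potential, and direct inhibition with oligomycin exposes little of the difference. Those lines are still unclassified.

Build the procedure around carboxyatractyloside, which cuts substrate delivery through the ADP/ATP carrier. Where oligomycin gives roughly a twofold change, it can give tenfold or considerably more.

This rests on little evidence, so validate both compounds with a viable known-subunit knockdown and parental cells. Favor separation relative to replicate noise, even if it takes millimolar drug.

Allow about four days for depletion. Assay induced and uninduced cells side by side with resazurin over four orders of magnitude, normalizing each to its own untreated control. Score log[EC50(uninduced)/EC50(induced)] against parental variability.

Verify positives by native immunoblotting and ATP-driven safranin O polarization, and check carrier abundance, because supply defects can mimic enzyme loss. Examine dying lines early and directly, and do not assume this works in insect-stage cells or those lacking mitochondrial DNA.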